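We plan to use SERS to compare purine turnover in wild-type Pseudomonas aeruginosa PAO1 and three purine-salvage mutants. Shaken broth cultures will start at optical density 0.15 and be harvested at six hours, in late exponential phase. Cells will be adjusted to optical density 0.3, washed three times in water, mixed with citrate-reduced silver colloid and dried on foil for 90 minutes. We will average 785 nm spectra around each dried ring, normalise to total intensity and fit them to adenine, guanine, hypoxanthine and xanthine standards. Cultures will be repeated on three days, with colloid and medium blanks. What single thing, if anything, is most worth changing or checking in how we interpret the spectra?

I expect washed bacteria at 785 nm to give spectra dominated by purines released as the cells starve in water, so these four standards are a sensible basis. The readout reflects degradation and salvage during preparation, but every strain gets the same treatment, and salvage defects should show up in it. Matching optical density roughly equalises biomass, averaging around the ring reduces drying variation, and three days of cultures capture preparation noise. Adenine binds silver especially well, so the coefficients won't be concentrations, although they can still distinguish strains.

What else could the mutations change? If they alter growth or metabolic stress, the strains could reach six hours at different points in quorum-sensing activation. Late exponential phase is about when PAO1 begins making pyocyanin, so modest differences in density could produce large differences in pigment. Diluting to the same optical density afterwards would not undo that history.

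Pyocyanin matters because it absorbs into the near infrared and gives strong SERS at this wavelength. Three washes should remove most of what was in the broth, but I cannot assume they remove the cell-associated pigment, or that live cells stop releasing it during 90 minutes of drying. Neither the colloid blank nor the medium blank would contain any.

If it is present, it enters the total intensity, so a strain making less pigment appears richer in purines. A fit restricted to four purines could also assign overlapping pyocyanin bands to them, distorting even their ratios. Such an error could reproduce nicely on all three days. I don't know whether these mutants differ in pigment, but the spectra themselves can show whether it contributes.

The risk most worth checking is therefore pyocyanin masquerading as altered purine turnover. I would record a pyocyanin standard on the same colloid and add it to the fit before normalising. If its contribution is negligible, the planned analysis stands. Otherwise, I would compare purines as fractions of the fitted purine signal alone.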